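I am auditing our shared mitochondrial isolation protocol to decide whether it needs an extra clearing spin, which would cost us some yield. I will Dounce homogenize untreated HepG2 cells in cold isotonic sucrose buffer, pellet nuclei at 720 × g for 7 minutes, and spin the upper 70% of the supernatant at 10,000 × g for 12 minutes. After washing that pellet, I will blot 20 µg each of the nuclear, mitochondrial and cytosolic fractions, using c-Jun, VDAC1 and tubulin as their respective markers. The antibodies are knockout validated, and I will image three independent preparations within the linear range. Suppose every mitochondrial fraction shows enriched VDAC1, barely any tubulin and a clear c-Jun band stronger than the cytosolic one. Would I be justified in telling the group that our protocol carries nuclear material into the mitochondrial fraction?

Enriched VDAC1 would show that you recovered mitochondria, and scant tubulin would make trapped cytosol a poor explanation for the c-Jun. Knockout validation makes a cross-reacting band unlikely, while three preparations imaged in the linear range argue against a fluke. I would believe that c-Jun is in that pellet. How did it get there?

Nuclear carryover is plausible. Your first spin should remove most intact nuclei, and taking only the upper 70% keeps you clear of them, but the Dounce strokes that free mitochondria can also break nuclei into pieces that sediment only in the faster spin.

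However, c-Jun is not a fixed structural part of the nucleus. It is a transcription factor that is made in the cytoplasm and moves on and off DNA, and being mostly nuclear does not exclude a smaller pool associated with mitochondria or other membranes. It could also escape during homogenization and bind to organelles in a low-salt sucrose buffer. A band stronger than the cytosolic one does not separate these possibilities. Any bound pool would be concentrated in the pellet, and 20 µg of mitochondrial protein usually represents many more cells than 20 µg of cytosol, so a small share of the total c-Jun can look impressive.

The distinction determines whether your extra spin would work. It could remove residual nuclei and large fragments, but c-Jun attached to mitochondria would simply travel with them. In that case, everyone using the protocol would lose yield and the band would remain. Fragments may well be the explanation, but I would not be confident enough to change a shared method on this marker alone.

I would hold off on telling the group and probe the same three preparations for histone H3 and lamin B1, which follow chromatin and the nuclear lamina. If they are substantial relative to the nuclear fraction, report nuclear carryover and trial the clearing spin. If they are barely detectable, leave the protocol as it is.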